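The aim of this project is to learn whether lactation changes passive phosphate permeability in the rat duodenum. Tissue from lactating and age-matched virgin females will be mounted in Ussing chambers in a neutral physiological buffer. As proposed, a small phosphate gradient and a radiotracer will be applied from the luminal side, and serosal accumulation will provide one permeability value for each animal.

Every absorptive measurement will be paired with one in the opposite direction. Neighboring pieces will be clamped to 0 mV, and the second will receive the same phosphate concentration and tracer on its serosal face.

Movement down a gradient is not enough to show that transport is passive. Jejunum from adult male mice, at pH 6 with sodium and glucose, passes more phosphate inward than outward at 2 mM, yet similar amounts each way at 70 mM. Absorption alone therefore overestimates its passive permeability at the lower concentration. Our species, sex, segment and pH all differ, so we will treat that bias as a possibility to check in each group.

We will calculate flux as the steady rate of receiver accumulation per unit area, and permeability as flux divided by donor concentration. The margin for agreement between directions will be fixed beforehand.

If both groups meet it, we will compare their permeabilities as mostly passive, allowing that a small active component could go unnoticed. If either fails, we will compare total permeability only.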